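On an ethanol plate, most colonies from yeast induced to shuffle a synthetic chromosome can be unshuffled. Recombination kills or slows many cells, which probably gives those that escape it a head start.

Likewise, when a yeast CRISPR plasmid carries two GAL1 promoters, large colonies tend to be poorly edited. The repeats probably recombine, discarding editing machinery and letting those cells grow faster. In both cases, growth apparently favors cells lacking the intended change.

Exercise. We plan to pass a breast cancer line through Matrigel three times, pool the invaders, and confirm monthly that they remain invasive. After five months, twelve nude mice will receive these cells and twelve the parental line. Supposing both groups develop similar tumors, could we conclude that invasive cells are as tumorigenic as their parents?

Solution. No, because weeks of growth separate the cells chosen from the cells assessed, and whichever multiply best will dominate. The mouse corresponds to the plate, and leftover parental-like cells to the unaltered yeast. Should they win, the invaders will look more tumorigenic than they are.

A line can stay invasive for months while harboring many parental-like cells, which can produce nearly all its tumors. Before injecting, find a distinguishing marker by DNA-content cytometry and copy-number profiling. Compare the selected cells' share of the inoculum with their share of human nuclei in each lesion. Without that comparison, conclude only that the mixed line formed tumors.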